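To find out how thoroughly a receptor has been deleted from a brain region, people stain for its RNA and test the mouse's behaviour. Both can look almost normal while many neurons have no receptor current. Positive cells probably obscure their neighbours, and may suffice for the task. You have to examine neurons individually.

Microbiologists meet something similar when they mutate a signalling enzyme, a sensor kinase, and watch a reporter downstream. A feeble enzyme can still give the whole response, however many cultures you run. In each case, what you observe stops tracking what you care about, because a fraction is apparently enough.

Now consider a scheduling problem.

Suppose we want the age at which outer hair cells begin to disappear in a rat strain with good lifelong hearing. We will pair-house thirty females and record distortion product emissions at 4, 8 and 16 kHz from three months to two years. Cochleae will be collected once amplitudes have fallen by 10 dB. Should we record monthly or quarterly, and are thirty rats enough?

Both questions assume that the signal drops when the loss begins. But a signal with capacity to spare drops late, if at all. The emission is our reporter, and the hair cells are our individual neurons. We might date the onset far too late, or never collect an ear, and extra rats or sessions would not remove that bias.

For rats, I can only suspect this. In well-hearing mice, though, near-youthful emissions can persist into old age with some 45 to 75 percent of outer hair cells missing at the nominal place. Nobody is sure why, and apical loss can be detectable by ten months.

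So collect by the calendar, whatever the emissions do. Take pilot groups at, say, 3, 10, 18 and 24 months. Count labelled outer hair cells per 100 micrometres from apex to base, relative to the youngest group at each position. Then use the spread of those counts to set your numbers, and add ages around the first decline.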